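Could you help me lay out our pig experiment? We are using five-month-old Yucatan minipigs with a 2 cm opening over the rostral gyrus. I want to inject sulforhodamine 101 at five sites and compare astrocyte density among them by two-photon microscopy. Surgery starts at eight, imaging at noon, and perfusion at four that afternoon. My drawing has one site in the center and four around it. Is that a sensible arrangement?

Most people would start by spreading the sites evenly across the opening, and that is right for your experiment. Placement becomes a problem when a young pig recovers and grows for weeks or months before imaging. Skull remodeling can then bury lateral cortex, which is why those experiments group their injections medially. You will image within hours, so the hole will still frame the cortex you injected. Crowding the sites toward the midline would only reduce your coverage.

1. Center the opening over the region you want to sample, staying clear of the sagittal sinus and its veins.

2. Open the dura carefully and keep the cortex moist. If you need more room, tilt the table 30–45 degrees head-up and ask the anesthetist to bring end-tidal CO2 to 33–35 mmHg.

3. Check that the objective can reach all five positions without touching bone. Move any obstructed position inward.

4. Inject the central site and the four surrounding ones, including the lateral side. Use the same concentration, volume and depth throughout, and avoid surface vessels.

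5. Photograph the field, mark each site against the vessels, and note its injection time.

6. Cover the cortex with a transparent window to keep it moist and steady. You do not need a ring against bone ingrowth or precautions against dural adhesions, since neither develops in an afternoon.

7. Find each site from the photograph and collect stacks over matching depths, at similar intervals after injection. Divide the number of labeled astrocytes by the imaged volume to obtain density.

If a site is dark, confirm its position on the vessel map, then check for a blocked pipette, dye reflux, surface blood or poor focus. There is no reason to drill laterally in search of it, because the skull has had no time to change. Go ahead with your drawing.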